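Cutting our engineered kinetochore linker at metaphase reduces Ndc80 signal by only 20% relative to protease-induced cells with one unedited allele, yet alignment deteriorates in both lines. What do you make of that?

Your comparison line is probably affected too. Its edited allele supplies cleavable linker that is built into kinetochores, and cutting that under tension could disrupt alignment even if one gene copy is normally enough. So 20% may understate the real Ndc80 loss. Protection by an unedited allele varies between systems, so treat that line as a partial cleavage group and check.

1. Measure Ndc80 in each line against its own uninduced baseline, normalised to a centromere marker and matched for time in metaphase. A drop in both supports this explanation.
2. Induce protease in fully unedited cells, your proper negative control. If alignment fails there too, reduce protease expression or shorten any arrest, since cohesion fatigue also scatters chromosomes.
3. If Ndc80 loss remains small, blot for cleavage over time. Incomplete cutting calls for more protease or a more accessible site. Complete cutting suggests Ndc80 stays through other contacts but bears load poorly, which should shorten the distance between sister kinetochores.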